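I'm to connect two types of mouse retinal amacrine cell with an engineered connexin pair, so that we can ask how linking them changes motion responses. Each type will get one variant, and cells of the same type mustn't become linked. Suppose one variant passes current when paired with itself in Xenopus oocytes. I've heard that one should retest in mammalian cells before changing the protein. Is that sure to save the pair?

No. It's a workable way to decide, but the decision could still be to redesign. A connexin can self-couple in oocytes and show nothing detectable in mammalian cells, though that is known from just one variant in one oocyte batch.

My main job is to cover the expression the retina will need. I'll co-plate green-tagged and far-red-tagged HEK293FT populations at several doses, through and above that level, and score dual-labelled single cells as a percentage of all labelled cells. I'll include wild-type, partner and incompatible pairs, and confirm membrane localization, since protein stuck inside the cell would also look selective.

If self-scores stay at background, I'll confirm by dual patch clamp in Cx43/Cx45 double knockouts, using Cx36 as a positive control and labelling and choosing pairs alike in all transfected groups. Then I'll put each variant into both amacrine types and compare with untreated and intended-pair mice.

If mammalian self-coupling persists at the level I need, I'll redesign. If only the intended pair couples and changes the circuit, I'll start the motion experiments within the tested range.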